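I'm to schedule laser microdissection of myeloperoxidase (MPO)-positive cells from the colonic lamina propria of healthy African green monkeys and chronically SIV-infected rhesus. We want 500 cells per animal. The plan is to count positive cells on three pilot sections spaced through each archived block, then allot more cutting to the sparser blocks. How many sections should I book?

Patchiness would be most people's worry, but the pilots sample the depth of each block.

What catches my eye is one score applied across two species. If a harmless trait lifts the score, the group with that trait gets credited with something it doesn't have. Healthy green monkeys can match infected rhesus for colonic MPO and lipopolysaccharide while keeping an intact lining and nearly clean distant nodes. Ranking barriers by my counts would make them look diseased.

Yet I'm inferring nothing about barriers. I need to know how many positive cells a section offers, and a cell is collectable whether it lives there normally or arrived after injury. A high natural baseline just means less cutting.

I'll use the raw counts for both species, divide 500 by each block's mean count per section, round up, and add our usual allowance for failed captures.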